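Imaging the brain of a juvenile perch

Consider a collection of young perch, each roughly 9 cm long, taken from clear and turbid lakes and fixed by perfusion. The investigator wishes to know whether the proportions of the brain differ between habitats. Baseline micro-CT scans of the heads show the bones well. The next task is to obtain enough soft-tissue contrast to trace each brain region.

Iodine supplies this contrast, but both lenses should be extracted before immersion. In an intact head they become dense enough to harden the beam, casting dark bands and streaks over neighbouring brain. Baseline images give no warning, and calibration against air and water cannot repair such a local error. The evidence is preliminary and the bias unmeasured, so inspect the orbits in your own stained scans.

Working on a moist head, incise the limbus, the junction of cornea and sclera. Divide the suspensory ligament and accommodatory muscle, then withdraw the lens without traction. Retain the eye cup so that the optic nerve is undisturbed. The braincase needs no opening.

Stir each head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), renewed daily. Allow four days initially, scanning a pilot head at each renewal. Staining is sufficient when the slowest region has distinct edges, strong contrast and an interquartile range of intensity that has begun to fall. Report regional shrinkage, since unbuffered stain may reduce widths by roughly a sixth.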